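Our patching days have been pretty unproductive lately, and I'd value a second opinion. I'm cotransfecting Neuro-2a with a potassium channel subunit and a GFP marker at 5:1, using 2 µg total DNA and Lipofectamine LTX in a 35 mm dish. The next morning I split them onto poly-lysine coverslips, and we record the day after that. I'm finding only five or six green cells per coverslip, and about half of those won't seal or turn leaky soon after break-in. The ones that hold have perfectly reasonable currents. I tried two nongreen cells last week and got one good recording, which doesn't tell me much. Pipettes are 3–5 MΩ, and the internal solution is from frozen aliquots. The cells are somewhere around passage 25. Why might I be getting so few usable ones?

My best bet is that too few visibly green cells are reaching the coverslips. Losing half your attempts is not unusual after lipofection, but it hurts with only six candidates. The normal currents suggest the construct is fine.

I'd consider these causes, in order:

- Transfection may be inefficient or the marker faint, since you're using only about 0.33 µg of GFP plasmid. Try 2:1 or 3:1, transfect at 70 to 80% confluence, and compare 4, 6 and 8 µL LTX with 2 µL PLUS reagent. Passage 25 isn't alarming, but thaw a younger vial if yields have slipped.
- You may be losing positives at the split. Trypsinize briefly, triturate gently, and let the cells settle in a 50 to 100 µL drop on each coverslip for 30 minutes before flooding. Rinse the poly-lysine well, since residue is toxic.
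- The lipid or channel may be harming the cells, which could explain both scarcity and leakiness. Try 1 µg DNA with proportionally less lipid, and change the medium after four to six hours.

To separate these, run your usual mix beside a dish with empty vector replacing the channel. Count green and total cells before splitting and on recording day. A low green fraction throughout points to delivery or detection, a fall in both dishes points to replating or lipid damage, and a deficit only with the channel implicates its expression. If the fraction is good but cells are sparse, just plate more.

Also patch six to eight cells from an untransfected dish, since your nongreen cells saw the lipid too. If those are equally leaky, check the osmolarity of a thawed internal aliquot, aiming for about 10 mOsm below the bath, then filter it and use freshly pulled pipettes.

If numbers stay low, transfect directly on coverslips and record at 24 to 48 hours. Either way, choose smooth, moderately green cells, as the brightest often seal worst.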